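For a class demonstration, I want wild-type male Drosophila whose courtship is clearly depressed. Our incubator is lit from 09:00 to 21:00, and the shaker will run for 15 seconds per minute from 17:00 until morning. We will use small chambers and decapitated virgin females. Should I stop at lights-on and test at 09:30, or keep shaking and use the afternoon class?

A treatment read just as the animal's day begins makes me pause, since a moderate effect might be hidden then. Males shaken only through the twelve dark hours court almost normally at dawn, possibly because morning arousal masks their sleepiness, though that is untested.

That disappointing result depends on the window being only one night long. Yours opens four hours before darkness and totals sixteen hours, which severely impairs courtship even when it ends at lights-on.

Take the morning class. Stop the shaker at 09:00 and begin ten-minute assays at 09:30, with about 24 shaken males and 24 undisturbed ones.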